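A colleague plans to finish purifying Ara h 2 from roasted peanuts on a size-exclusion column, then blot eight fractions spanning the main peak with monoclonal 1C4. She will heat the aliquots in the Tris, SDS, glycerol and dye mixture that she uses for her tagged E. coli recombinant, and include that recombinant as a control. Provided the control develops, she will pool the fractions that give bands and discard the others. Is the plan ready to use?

Add DTT to the gel aliquot from every fraction. Her usual mixture has no reductant, and in that condition 1C4 gives no detectable signal with Ara h 2 purified from roasted peanuts. Her recombinant is detected regardless. As written, the plan would pass its own control and tell her to throw away her best fractions.

Her experience with the recombinant makes the buffer seem safe, as does the idea that keeping disulfides intact protects epitopes. For this antibody and this natural protein, however, reduction is what permits detection. Even heating in SDS at 95 °C leaves the lanes blank without it.

I would revise the work in this order.

1. Keep all eight fractions and measure their protein concentrations. Only the portions taken for the gel will receive DTT.
2. Make up a 4× buffer with 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue.
3. Add 5 µL of it to each 15 µL portion, including the control, and give the tubes 10 minutes at 95 °C.
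4. Run 2 µg of protein per lane, in elution order, alongside a ladder.
5. Blot onto nitrocellulose, block, and apply 1C4 at 1:1,000.
6. Wash, add the alkaline phosphatase secondary, wash once more, and develop with a color substrate.
7. Mark the fractions with isoform bands at about 16–18 kDa.

The recombinant is still worth a lane, because it shows that the reagents are working. She should simply stop treating it as evidence that a buffer suits the natural protein. Nor does she need to spend material on a duplicate set without DTT, since the requirement is already known for this combination.

I would approve the plan with the buffer changed, and have her choose the pool from the fractions that are positive after reduction.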